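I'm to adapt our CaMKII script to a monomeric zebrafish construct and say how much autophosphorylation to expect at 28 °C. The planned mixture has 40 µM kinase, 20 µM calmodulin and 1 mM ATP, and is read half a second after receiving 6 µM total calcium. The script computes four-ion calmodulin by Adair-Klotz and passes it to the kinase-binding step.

That handoff contains no clock. It reports where binding would eventually settle, however early I ask. With little ligand and sites that fill at unequal speeds, the early population can be mostly intermediates.

I have 80 µM of sites competing for 6 µM calcium, so I suspect the script will make this kinase look far too responsive. I might even mistake that for fish biology.

In the established monomer model, equilibrium loading can exceed lobe-resolved kinetics by two orders of magnitude in autophosphorylation, probably because full lobes rarely coincide. Ignoring binding by intermediates pushes output down only severalfold. I don't know the zebrafish factors, so I'll run a kinetic version alongside, with matching constants, nine calmodulin states both free and bound, and calcium conserved. Four-ion species must total 1.5 µM or less. If the half-second outputs disagree, I'll report the kinetic one, with a range for the borrowed parameters.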